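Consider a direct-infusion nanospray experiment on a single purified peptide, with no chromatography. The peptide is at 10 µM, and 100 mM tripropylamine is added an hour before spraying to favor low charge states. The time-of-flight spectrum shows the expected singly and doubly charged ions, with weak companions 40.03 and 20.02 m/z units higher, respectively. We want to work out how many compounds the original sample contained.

A mass gain Δ moves an ion by Δ/z, so both companions represent one gain of 40.03 Da. Counting it as a second original compound assumes that the additive is inert.

However, tripropylamine can contain propionaldehyde, even after distillation. Condensation with an N-terminus adds the aldehyde and removes water, so Δ = 58.042 − 18.011 = 40.031 Da. The same subtraction gives 12.000 Da for trimethylamine's formaldehyde and 26.016 Da for triethylamine's acetaldehyde. Modification at this site shifts b ions and leaves y ions unchanged.

Aldehyde exposure equals amine concentration times aldehyde fraction. An indirect estimate of 0.05–0.07% gives 50–70 µM, exceeding the peptide. Yield does not follow from this, since condensation is reversible and its extent in dilute amine is unmeasured.

It does follow that a large excess of another primary amine should capture the aldehyde. Add n-propylamine at 7–9 mol% of the tripropylamine, wait 20 minutes at room temperature and then add peptide. Infuse amine-free, untreated and pretreated solutions. If only the untreated solution shows the companions, they arose during preparation, and the spectrum supports one original compound.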